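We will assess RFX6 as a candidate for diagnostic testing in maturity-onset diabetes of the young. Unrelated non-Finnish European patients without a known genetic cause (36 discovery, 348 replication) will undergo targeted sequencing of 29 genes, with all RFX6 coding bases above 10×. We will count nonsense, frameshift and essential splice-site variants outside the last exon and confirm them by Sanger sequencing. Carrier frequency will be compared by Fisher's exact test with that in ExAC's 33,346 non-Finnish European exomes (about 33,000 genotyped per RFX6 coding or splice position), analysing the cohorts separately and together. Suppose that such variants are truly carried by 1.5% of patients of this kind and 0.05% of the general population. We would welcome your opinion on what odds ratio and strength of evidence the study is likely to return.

A burden test pools rare variants with a shared predicted effect, here loss of function, and compares the proportion of carriers between groups. When variants are this rare, the odds ratio is close to the ratio of carrier frequencies, and precision depends mainly on how many carriers are found.

Because the controls were sequenced and called separately, variants missed in ExAC could inflate the enrichment. However, about 33,000 of 33,346 controls are genotyped at each relevant position, or roughly 99%, so coverage gaps would shift the estimate by only about 1%. Exome calling can miss some indels, but even losing a fifth of control carriers would only raise an odds ratio of 30 to about 38. Producing the whole effect would require missing about 97% of them, which is implausible at this coverage. Sanger confirmation protects against false calls in patients, and ancestry is matched. The comparison is sound.

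The stated frequencies predict about six carriers among 384 patients and 16 or 17 among the controls. The combined odds ratio should therefore be about 30, with a 95% confidence interval of roughly 10–80. Only about 0.2 patient carriers would be expected without an association, so finding six would give a P value of the order of 10⁻⁷. Sampling will move these figures: three carriers would give an odds ratio near 16 and P around 0.002, while nine would give nearly 50 and much stronger evidence.

The replication cohort, with about five carriers, should supply most of the evidence (P roughly 10⁻⁵ to 10⁻⁶). The discovery cohort expects only half a carrier and has about a 58% chance of containing none, so an empty result there would not count against the gene.

Overall, the study is likely to return strong evidence of roughly thirtyfold enrichment, supporting RFX6 as a candidate for diagnostic testing.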